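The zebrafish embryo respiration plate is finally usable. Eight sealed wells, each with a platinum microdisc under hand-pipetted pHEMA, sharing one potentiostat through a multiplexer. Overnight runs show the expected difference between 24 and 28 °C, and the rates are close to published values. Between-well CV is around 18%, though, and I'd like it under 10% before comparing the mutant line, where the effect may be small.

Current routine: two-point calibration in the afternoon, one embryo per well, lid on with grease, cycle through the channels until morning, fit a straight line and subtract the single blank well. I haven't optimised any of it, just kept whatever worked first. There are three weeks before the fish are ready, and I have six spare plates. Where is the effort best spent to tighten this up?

Put the effort into the reading schedule first. Cycling all night probably pulses each electrode hundreds of times, and under thick pHEMA that can make the current creep up, even with time for oxygen to diffuse back. This masks some respiration and differs between electrodes, so one blank corrects it poorly.

Sealing and well volume come next. Calculated respiration scales directly with volume, and a greased lid can vary that volume, admit oxygen or trap air. A 1 µl bubble holds as much oxygen as about 30 µl of water.

Spend the first few days without embryos. Your coating may not drift this way, so run air-saturated medium overnight at constant temperature, reading four wells as usual and four hourly, disconnected between readings. A steeper rise with frequent readings implicates pulsing. If slopes on the same schedule differ by more than about 5% of an embryo's signal, your single blank is inadequate. Then seal nitrogen-purged medium in all eight wells and watch overnight for rising oxygen, which reveals leaks or release from the plastic.

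In week two, use the spare plates to fix whichever test failed. For drift, limit the total pulses, trying one every 30 minutes and rechecking the blanks. For sealing, overfill with medium equilibrated at the run temperature, slide on a glass lid and clamp it evenly with minimal grease. For electrode variation, hydrate the pHEMA overnight, measure each well's own blank and calibrate both before and after the run. Read at a fixed delay after each multiplexer switch, since the current is still settling. I would recast membranes only on persistently unstable wells, because calibration already handles steady sensitivity differences.

Meanwhile, refit your existing data, dropping the first 30 to 60 minutes and using the same two to four hour window, above roughly 70% air saturation. Respiration rises with development and falls as oxygen runs low, so a whole-night line can add scatter.

In week three, measure stage-matched wild types in two short runs, shuffling them between wells. If high rates stay with the well, keep working on the hardware. If they follow the embryo, match hatching status and normalise to size.

Biology alone may keep you above 10%, but replication can cover that. Detecting a 10% difference with 80% power takes about 50 embryos per genotype at your present CV, or about 24 at a CV of 12%. Put both genotypes on every plate in randomised positions.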